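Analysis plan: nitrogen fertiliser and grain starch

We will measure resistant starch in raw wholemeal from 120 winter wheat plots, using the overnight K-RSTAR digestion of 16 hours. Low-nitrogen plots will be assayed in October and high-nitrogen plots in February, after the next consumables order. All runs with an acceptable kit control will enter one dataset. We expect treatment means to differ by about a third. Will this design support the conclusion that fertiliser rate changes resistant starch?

It will not as drafted, because treatment may coincide with pancreatic α-amylase lot. A lot change alone can double wholemeal readings while kit controls and purified high-amylose bread wheat starch barely move, so our acceptance rule could miss it.

We will therefore reserve one recorded lot for both treatments and include a reference wholemeal in each run. Before any substitution, each kind of wholemeal and one kit control will be tested in triplicate with both lots. We will pool only if none shifts. Otherwise, we will reassay both treatments together with one lot.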